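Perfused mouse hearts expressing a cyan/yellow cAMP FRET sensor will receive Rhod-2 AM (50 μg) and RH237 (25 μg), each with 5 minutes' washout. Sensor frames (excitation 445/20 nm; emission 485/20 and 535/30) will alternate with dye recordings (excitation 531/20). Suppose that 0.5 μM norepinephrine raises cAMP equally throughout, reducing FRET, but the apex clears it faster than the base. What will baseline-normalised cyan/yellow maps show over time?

Both dyes absorb within the sensor's bands: RH237 broadly across blue and green, and Rhod-2 in the yellow channel. Could that distort the response? They contribute little light there, because Rhod-2 emits near 580 nm and is poorly excited at 445 nm, while RH237 emits in the far red. Their absorption may shift the raw ratio, but a steady attenuation cancels when each pixel is divided by its own baseline after loading. To mimic regional clearance, absorption would have to change substantially and unevenly during the response. Rhod-2 responds to calcium mainly by changing brightness, and RH237's voltage-dependent shifts are small and brief, so neither should do this. Alternating the recordings also keeps the 531 nm excitation out of the sensor frames.

The maps will therefore start uniformly at 1 and rise together as reduced FRET increases cyan and decreases yellow, reaching similar peaks at apex and base. The apex will then return towards 1 sooner, leaving a temporary gradient with higher ratios at the base, which fades as the base recovers.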